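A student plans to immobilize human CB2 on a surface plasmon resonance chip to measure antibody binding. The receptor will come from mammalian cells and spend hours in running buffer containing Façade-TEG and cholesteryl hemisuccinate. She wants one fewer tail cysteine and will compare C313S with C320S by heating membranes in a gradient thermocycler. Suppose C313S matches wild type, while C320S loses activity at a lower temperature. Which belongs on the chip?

**1. Does the thermocycler result settle her choice?**

No. In her detergent the two trade places. C313S, which lacks the palmitoylated cysteine, becomes much less stable than wild type, whereas C320S comes close to wild type. Following the membranes would put the more fragile receptor on the chip.

**2. Why does this happen, and must she find out first?**

C313S probably suffers from losing its palmitate, though the new side chain might instead loosen packing in a way that a bilayer hides. The weakness of C320S in membranes is unexplained. Her choice rests on measured stability, so it needs neither answer.

**3. What should she measure?**

She should rank both mutants, beside wild type, after purification into the running buffer's detergent. One suitable test is to hold them at 42 °C with 10 μM CP-55,940, chill timed aliquots on ice, and express G protein activation as a fraction of each unheated sample's activity. She should immobilize the mutant that keeps the larger fraction, which she can expect to be C320S.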